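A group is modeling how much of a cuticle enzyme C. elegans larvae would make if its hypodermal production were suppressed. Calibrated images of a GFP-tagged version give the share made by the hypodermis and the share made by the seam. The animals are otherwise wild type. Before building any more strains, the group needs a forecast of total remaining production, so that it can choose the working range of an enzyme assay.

Production adds across tissues. With baseline outputs H and S and fractional knockdowns h and s, the remainder, absent compensation, is R = H(1 − h) + S(1 − s).

Assuming systemic spread sets s = h, potentially underestimating R badly. An intron-spaced hairpin, apparently under dpy-7syn1, can strongly silence hypodermal GFP while visibly sparing the seam, despite intact transport. Choose that variant, since native dpy-7 is weakly active in dividing seam cells, and forecast R ≈ H(1 − h) + S.

Evidence is limited and laboratories' results are mixed, so measure both knockdowns against non-carrier siblings at identical exposures.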